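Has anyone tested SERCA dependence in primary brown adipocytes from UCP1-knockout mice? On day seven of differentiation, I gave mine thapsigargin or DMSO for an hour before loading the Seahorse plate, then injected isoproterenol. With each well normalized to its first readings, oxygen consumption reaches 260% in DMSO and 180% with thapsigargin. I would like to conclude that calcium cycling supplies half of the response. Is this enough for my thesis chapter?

The natural first move is to compare those rises, 160 and 80 percentage points, and call it 50% inhibition. However, your first readings were taken with the drug already present. Thapsigargin can increase resting respiration while leaving the peak where it was, and a resting rate about 45% higher would produce your numbers with no change in the peak at all.

Look at the absolute peaks for a clue, then repeat the run with a true untreated baseline. Subtracting thapsigargin-only wells won't rescue the old plate, as that assumes the drug's effect adds to the agonist's.

1. In medium containing glucose and 2% fatty-acid-free albumin, record the rate before any treatment. Call it B.
2. Deliver 5 μM thapsigargin or DMSO from port A, and measure every six minutes for about an hour to obtain D.
3. Add 100 nM isoproterenol and capture the peak, P.
4. Add oligomycin to test whether the response is ATP-linked, then antimycin A.
5. Plot the absolute traces and compare D − B, P − B and P − D between treatments.
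6. From group means, report the sensitive fraction, 1 − (P − B)thapsigargin / (P − B)DMSO.

You can argue for dependence only if P − B drops and the cells remain healthy. A drop confined to P − D is explained by the raised baseline.

In your cells I would expect a fraction near zero, although the evidence is limited. Test it independently with SERCA2 knockdown and 20 μM BAPTA-AM, particularly as albumin may bind thapsigargin. Run parallel FCCP wells to look for a respiratory ceiling, and acknowledge that compensation can also preserve a peak. For a positive control, block ATGL and HSL together, which should remove most of the response.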